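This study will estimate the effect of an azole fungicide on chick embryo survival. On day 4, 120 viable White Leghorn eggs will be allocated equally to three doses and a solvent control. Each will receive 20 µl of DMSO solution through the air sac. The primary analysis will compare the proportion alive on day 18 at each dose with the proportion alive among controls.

Attributing deaths to the fungicide requires control of posture after dosing. Remaining upright for even a few minutes increases mortality in early chick embryos injected this way, so batch processing could create false differences between doses. Each egg will therefore be injected, sealed with wax and immediately placed on its side before another is handled. Incubation will be horizontal, with turning, before and afterwards. This procedure works in practice, although no safe delay has been determined. Any delay will be recorded as a deviation and reported by group alongside the survival comparison.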